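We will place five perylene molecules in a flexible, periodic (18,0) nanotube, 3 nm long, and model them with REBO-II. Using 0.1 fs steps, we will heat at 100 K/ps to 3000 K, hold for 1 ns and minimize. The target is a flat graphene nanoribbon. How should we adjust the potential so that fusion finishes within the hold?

Unstable integration is the usual fear at this temperature, but 0.1 fs resolves even C–H vibrations. The delicate choice is how hard to force a slow step, since stronger forcing can open routes to other products. In polymer curing, surplus diaminopropane crosslinker lowers the softening temperature, probably by tying up attachment sites in small rings.

Here the forcing is C–H weakening, and the rival products are cages and inner tubes. Hydrogen must leave for fusion, but some must stay to cap the edges, so choosing the fastest loss would sacrifice the ribbon. Aim for the narrow window of 3.7–4.0 eV:

1. Raise only the attractive C–H exponent β, from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV.
2. Keep released hydrogen available to reattach.
3. Scan 1.50–1.57 in steps of 0.01.
4. Select a hexagon-rich product lying on average 0.6–0.8 Å from its best-fit plane, with 0.26–0.31 bound hydrogens per guest carbon.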